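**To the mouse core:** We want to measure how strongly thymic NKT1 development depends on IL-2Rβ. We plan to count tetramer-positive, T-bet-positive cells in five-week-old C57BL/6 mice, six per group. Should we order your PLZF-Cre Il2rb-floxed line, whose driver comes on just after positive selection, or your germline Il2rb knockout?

**Reply:** The first option relies on a removal being finished in time. Wherever some function survives an intervention, it can sustain the process and disguise the dependence. Implants that degrade by oxidation, for instance, keep degrading after most neutrophils are depleted, possibly because the stragglers suffice. Your stragglers would be thymocytes still bearing receptor, and you would underrate its importance.

Order the germline knockout. The PLZF-Cre line gives normal iNKT numbers, stages and subsets, probably because deletion is slow and partial and protein persists. Keep to four to six weeks to limit autoimmunity, confirm normal conventional thymocyte development, and report absolute counts. This alone won't prove a cell-intrinsic role. If you add a conditional line for that, measure deletion and surface receptor at stages 0 to 3, and predict its phenotype from when the protein disappears.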